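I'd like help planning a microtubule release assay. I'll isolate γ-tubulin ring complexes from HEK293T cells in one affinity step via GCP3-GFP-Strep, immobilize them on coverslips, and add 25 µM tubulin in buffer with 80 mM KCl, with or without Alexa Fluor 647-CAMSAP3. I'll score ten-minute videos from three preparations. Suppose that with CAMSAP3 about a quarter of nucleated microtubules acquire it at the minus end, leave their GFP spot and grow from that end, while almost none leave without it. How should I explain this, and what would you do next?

Let's start with what else could free a microtubule. Our one-step preparation may carry severing enzymes or chaperones, but these are present in both conditions and generally need ATP. The tether could also fail, but then the GFP would leave with the microtubule. If the spot stays behind and the minus end grows, we have real uncapping.

Next we consider what arrives with CAMSAP3. Illuminated Alexa Fluor 647 can damage microtubules, and storage buffer adds salt to our 80 mM KCl. To explain the result, either would have to detach a quarter of the microtubules specifically where CAMSAP3 has just arrived. Photodamage should also break other decorated stretches, and modest salt carryover is unlikely to open the cap. We can match the buffer and check unlabelled protein once.

Could CAMSAP3 instead nucleate microtubules itself? At 25 µM tubulin it might, but these would rarely start exactly on well-separated GFP spots, and we see CAMSAP3 arrive after nucleation.

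So we read this as CAMSAP3 displacing the ring complex. It probably binds minus-end protofilaments that are imperfectly attached to the ring, promotes their elongation and stabilizes the freed end. The quarter reflects both accessibility and our ten-minute window. Next we should titrate CAMSAP3, time its arrival, release and growth, and compare a mutant defective in CKK-domain minus-end binding. We should also watch whether vacated spots nucleate again, which would show that release recycles functional complexes.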